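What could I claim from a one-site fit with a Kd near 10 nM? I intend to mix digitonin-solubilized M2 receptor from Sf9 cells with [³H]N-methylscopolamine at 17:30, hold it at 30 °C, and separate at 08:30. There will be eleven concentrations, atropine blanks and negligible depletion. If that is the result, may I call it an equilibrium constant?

Any single endpoint invites the question of whether the system had stopped changing. Sites that slowly alter their affinity can keep binding in motion well beyond five dissociation half-lives. That is probably why this preparation overshoots at around 20 minutes and gives inflated readings for some hours afterward.

To be misled, though, you must sample before the excess has gone. Your tubes will stand for 15 hours, and for this ligand, extract and temperature, binding is unchanged from 9 to 21 hours. You are in the middle of that interval, and 10 nM is the expected value. Keep your schedule and report it as the equilibrium Kd.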